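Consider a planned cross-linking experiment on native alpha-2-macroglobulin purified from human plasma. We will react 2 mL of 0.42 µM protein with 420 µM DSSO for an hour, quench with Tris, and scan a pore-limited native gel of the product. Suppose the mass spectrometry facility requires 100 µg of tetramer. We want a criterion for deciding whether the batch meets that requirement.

Begin with the input: 2 mL × 0.42 µM × 720 kDa is about 600 µg. It is tempting to multiply this by the tetramer's share of the gel lane. That assumes the share after electrophoresis equals the share in solution.

The assumption cannot be relied on here. DSSO-treated native A2M partly runs as dimers on pore-limited gels but elutes as a tetramer in size-exclusion chromatography (SEC). The dimers may arise in the gel, or some may already be free and escape resolution by SEC. The question is open, but we can measure recoverable material directly:

usable mass = sum of (concentration × volume) over well-resolved tetramer fractions.

Obtain those fractions on Sephacryl S-300 HR, excluding shoulders. Because low recovery could also reflect the stock or column, run a solvent-only control at matched concentration. If it dissociates, correct those first.

With an intact control, the criterion follows. Below 100 µg, reject the batch and try less DSSO. At or above 100 µg, digest the pool, whatever dimer band it gives.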